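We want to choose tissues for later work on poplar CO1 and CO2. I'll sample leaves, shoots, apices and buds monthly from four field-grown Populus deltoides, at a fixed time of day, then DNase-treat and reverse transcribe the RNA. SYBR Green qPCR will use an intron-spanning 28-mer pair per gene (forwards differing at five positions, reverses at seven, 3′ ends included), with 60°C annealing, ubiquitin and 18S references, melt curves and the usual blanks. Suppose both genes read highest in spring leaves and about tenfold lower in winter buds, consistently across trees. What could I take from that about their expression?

When two similar genes give the same pattern, it is natural to ask whether each assay is reading both. That would require both primers of a pair to anneal to the other gene's cDNA and be extended efficiently. Yours face five mismatches in one 28-mer and seven in the other, which greatly weakens annealing at 60°C. The differences also include the 3′ ends, where mismatches most strongly hinder extension. With both primers handicapped, cross-amplification should be lower by orders of magnitude, so the other transcript would have to be in enormous excess to contribute. Nothing here suggests that, and I would treat the two signals as gene-specific.

The rest of the design supports a straightforward reading. DNase treatment and intron-spanning primers guard against genomic DNA, while melt curves and blanks reveal primer dimers and contamination. Sampling at a fixed time of day is useful for CONSTANS-like genes, whose transcripts cycle daily. A tenfold difference is roughly 3.3 cycles at good efficiency, well beyond ordinary technical scatter, and you would have it against two references and in four trees.

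The comparison applies to each gene across samples at your chosen hour. Spring leaves and winter buds differ in both tissue and season, so your monthly series within each tissue is where to look for the seasonal component.

You could conclude that CO1 and CO2 are both expressed and share a broad pattern, with each transcript most abundant in spring leaves and about ten times less abundant in winter buds, relative to your references. Spring leaves, collected at that same time of day, are the sensible first choice for later work on both genes, with winter buds as a low-expression comparison.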